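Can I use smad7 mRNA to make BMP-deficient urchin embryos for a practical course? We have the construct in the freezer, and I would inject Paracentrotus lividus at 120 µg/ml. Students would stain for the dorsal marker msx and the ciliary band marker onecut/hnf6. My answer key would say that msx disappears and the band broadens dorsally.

Run one batch with a chordin probe before writing the key. Chordin is a direct target of Nodal, the ventral signal. Blocking either Nodal or BMP erases msx, so msx cannot vouch for selectivity.

The concern comes from the related inhibitor Smad6. In P. lividus, its mRNA imitates BMP knockdown under about 180 µg/ml, yet over about 220 µg/ml it also turns down Nodal targets and gives onecut/hnf6 everywhere in the ectoderm. Smad7 might or might not share that behavior, so being under 180 is no assurance. If it does at your dose, students will see ventral staining that contradicts your key.

Fix injected and uninjected siblings soon after swimming blastula for chordin, at mesenchyme blastula or later for msx, and at gastrula for onecut/hnf6. If chordin and msx are both unaffected, check the transcript or increase the dose and repeat. If msx is lost and chordin matches the controls, keep your key. If chordin drops, lower the dose or give the class embryos injected with a morpholino against the BMP receptor Alk3/6.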